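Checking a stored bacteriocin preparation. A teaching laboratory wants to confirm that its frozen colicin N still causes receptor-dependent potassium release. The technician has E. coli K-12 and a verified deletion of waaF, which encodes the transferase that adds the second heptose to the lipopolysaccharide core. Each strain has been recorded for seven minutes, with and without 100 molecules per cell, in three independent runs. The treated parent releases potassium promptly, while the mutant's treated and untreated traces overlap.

The ordinary comparison of parent and mutant is sound here. Trouble arises when a supposed negative control lacks only an enzyme that supplies a sugar precursor, as ΔgalU does. Some receptor may still be assembled, and because a cell has about a million lipopolysaccharide molecules, a small remainder could be ample at a low dose. Trouble can also follow when a control is chosen from growth results alone.

This strain lacks a backbone transferase that acts before the required glucose is added. No alternative supply of precursor can restore the missing attachment site, and the strain has been recorded in the very assay being interpreted.

The technician should therefore proceed as usual. Set each trace to zero at addition, subtract the corresponding untreated drift, and divide the mutant's corrected initial slope by the parent's. Overlapping mutant traces give a ratio near zero and identify a non-responder. The preparation is active, and its effect at this dose and duration depends on the lipopolysaccharide core. No additional mutants are needed for this check.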